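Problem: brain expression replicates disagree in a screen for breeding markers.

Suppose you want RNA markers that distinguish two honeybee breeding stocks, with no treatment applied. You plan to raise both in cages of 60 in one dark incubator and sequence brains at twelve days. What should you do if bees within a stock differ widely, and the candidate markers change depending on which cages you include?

The usual response is to tighten age matching, but equal age does not ensure equal physiology. Even in dark cages, honeybee workers diverge into nurse-like and forager-like states by day 8. These differ in around tenfold more brain genes than gut microbiota treatments do, so an uneven mix could masquerade as a stock marker.

Why do they diverge? Probably they mature at different speeds, though feeding, hive or cage differences may contribute some of the genes. Your next step is the same either way.

Draw bees randomly from many cages, noting weights and blind hypopharyngeal gland scores, and hold brains and carcasses at −80°C. Profile cuticular hydrocarbons by gas chromatography–mass spectrometry, then cluster them with profiles of source-hive nurses and returning pollen foragers. Caged bees landing in both clusters indicate a mixture.

In that event, first try classifying bees and sequencing matching proportions from each stock. Improvement isn't assured, and matching removes part of a real difference if stock influences state. Test it on a small subset before repeating the screen.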